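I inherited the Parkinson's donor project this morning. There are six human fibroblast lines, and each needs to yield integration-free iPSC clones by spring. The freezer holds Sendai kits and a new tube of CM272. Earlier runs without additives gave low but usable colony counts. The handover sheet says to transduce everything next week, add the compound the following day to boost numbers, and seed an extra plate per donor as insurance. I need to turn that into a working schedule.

What does the boost depend on? CM272 makes it easier for the factors to bind chromatin, but something else must supply them. Here that is an RNA vector that has to keep replicating, and CM272 induces interferon response genes in fibroblasts. This pairing can give no colonies whatsoever. I could lose all six donors together, insurance plates included, because each plate would have the same defect.

Could I treat first and wash it out? That schedule is untested, and I would be transducing cells whose antiviral genes were already up. I won't stake the project on it.

My decision is to run Sendai without the compound. For each donor, wells needed will equal colonies wanted divided by the earlier untreated colonies per well, rounded up with some margin.

For any donor who falls short, I will move to episomal plasmids, where CM272 may give about three times the vehicle yield. Lentivirus is out because it integrates. The fallback goes like this:

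1. I will try doses around 200 nM for 48 hours, blot for H3K9me2 against total H3, and count cells. I need the mark down and growth intact, remembering that growth can drop by half at just above 300 nM.
2. I will transfect and then apply the chosen dose, with vehicle wells from the same donor and transfection.
3. At roughly day 30, I will compare colonies per cell seeded. I shouldn't schedule earlier picking.

I should be honest with the group that the Sendai warning rests on little evidence and that the interferon explanation is an inference. If they want it checked, I will run qPCR for OAS1, MX1 and MX2 after treatment. A rise means I assume no yield from the combination and give it only three wells beside three vehicle wells. I will track viability and vector RNA over week one. Healthy cells losing the vector would suggest restriction rather than poisoning.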